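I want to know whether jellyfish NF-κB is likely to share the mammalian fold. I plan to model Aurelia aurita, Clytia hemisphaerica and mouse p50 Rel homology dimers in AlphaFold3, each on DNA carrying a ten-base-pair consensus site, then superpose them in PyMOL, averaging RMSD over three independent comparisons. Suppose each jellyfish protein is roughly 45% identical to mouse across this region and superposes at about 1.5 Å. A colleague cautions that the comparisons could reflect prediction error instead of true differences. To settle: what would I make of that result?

The sequences already carry much of the argument. The Rel homology region is roughly 300 residues long, and 45% identity over that length is far above the range of about 20–30% where inferring a shared fold becomes doubtful. Natural proteins this similar almost always have the same architecture, and they typically differ by roughly 1–1.5 Å across the core backbone. The proposed RMSD is about what I would expect without any modelling.

Could prediction error overturn that? AlphaFold3 would have to be placing the jellyfish sequences into a fold that they do not adopt. This family has many homologous sequences and several experimental DNA-bound structures, including mouse p50, so it is a favourable case for prediction. That familiarity could pull the models somewhat towards known structures, but the sequence evidence is independent of it. The likely errors involve flexible loops, side chains, the hinge between the two domains and the exact fit on DNA. None of those would change the fold.

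My colleague's caution does apply to the size of the differences. Model error could be a sizeable part of 1.5 Å, and averaging three comparisons smooths variation between runs without removing shared bias. I would therefore not treat a few tenths of an ångström as showing that one jellyfish is closer to mouse. My question does not depend on that precision. When reporting the RMSD, I will give the number of aligned Cα atoms and the usual confidence scores, so that readers can see how much of each model it describes.

I would conclude that Aurelia and Clytia NF-κB very likely share the mammalian Rel homology fold, with two immunoglobulin-like domains per subunit, and that both are predicted to form p50-like dimers on DNA.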